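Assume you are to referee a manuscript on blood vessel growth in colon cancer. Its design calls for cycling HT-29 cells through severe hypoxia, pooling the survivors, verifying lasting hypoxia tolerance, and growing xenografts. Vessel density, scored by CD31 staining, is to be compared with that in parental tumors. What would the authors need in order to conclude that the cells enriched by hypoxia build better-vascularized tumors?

Work forward from the syringe. Let enriched cells make up a fraction q of the inoculum, with the rest genetically resembling the parent. If each injected cell of the two kinds leaves, on average, a and b descendants, the enriched share of the tumor is

Q = qa / [qa + (1 − q)b].

Tolerance in culture measures neither a nor b, and CD31 staining does not measure Q. Even a large q gives a tiny Q when b greatly exceeds a. Invasion-selected MDA-MB-231 reaches that outcome: its enriched majority, perhaps inherently less tumorigenic, is undetectable in almost all tumors. The equation allows the same for HT-29 without predicting it, so q and Q must both be measured.

The authors should identify a ploidy or copy-number marker separating the populations, determine q in the injected batch, and determine Q in every tumor scored for vessels, excluding mouse cells. Each tumor can then be credited to the populations present.

Request those measurements. If they cannot be supplied, require a conclusion limited to the selected line, stating that the cells forming its tumors are unidentified.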